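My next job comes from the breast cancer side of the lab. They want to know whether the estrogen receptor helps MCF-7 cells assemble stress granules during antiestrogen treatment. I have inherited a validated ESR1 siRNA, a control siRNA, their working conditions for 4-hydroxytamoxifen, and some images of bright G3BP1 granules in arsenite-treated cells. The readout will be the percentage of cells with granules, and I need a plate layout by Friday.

The natural first move is 500 µM arsenite and one endpoint, but that could make the groups look identical even if the receptor matters. In prostate cells, androgen receptor blockade allows granules to form at about 20 µM arsenite, which induces none alone. Receptor knockdown only delays that response, and above roughly 100 µM the difference is lost. Estrogen receptor knockdown can cause a similar delay under pathway inhibition, so I need gentle stress and early samples.

First, I'll give control-siRNA cells antiestrogen or vehicle for 24 hours, using the group's established concentration. Then I'll apply 0, 10, 20, 50 and 100 µM arsenite for 60 minutes. I want the lowest dose that produces clear granules with antiestrogen while vehicle wells remain at background. This is the choice that matters most. The midpoint of the vehicle curve would be too high if the drug lowers the threshold. Drug alone must also stay at background, and if arsenite alone makes granules, I'll go lower.

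Next, I'll pretreat both siRNA groups the same way and fix parallel wells after 30, 60 and 75 minutes at that dose. My main comparison is knockdown against control with both treatments present. An early deficit that closes means slower assembly, which would not make the receptor essential. A late sample alone would miss it.

I'll reserve high arsenite for showing that both groups can form granules, and blot G3BP1, YTHDF3, YB-1 and CAPRIN1 to check that their levels hold. Since siRNA removes both RNA and protein, I'll also try a receptor degrader and verify that ESR1 mRNA persists. A delay with siRNA alone would point toward the transcript.

The dose and times are borrowed from one prostate line and one siRNA. I'll move the window to suit my MCF-7 controls and repeat with an independent siRNA.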